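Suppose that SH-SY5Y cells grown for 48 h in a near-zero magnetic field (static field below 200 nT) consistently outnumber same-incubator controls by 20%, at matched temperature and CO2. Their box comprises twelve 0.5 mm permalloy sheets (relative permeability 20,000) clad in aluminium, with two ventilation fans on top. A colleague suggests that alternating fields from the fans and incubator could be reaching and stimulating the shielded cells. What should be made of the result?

The colleague's explanation requires the shielded cells to receive a stronger alternating field than the controls. A static reading below 200 nT does not test this directly, but the construction of the box says a good deal.

Permalloy diverts low-frequency alternating flux just as it diverts static flux, and the residual reading already implies attenuation of roughly a hundredfold or more relative to Earth's field. Eddy currents add further protection. At mains frequency, the skin depth in this permalloy is roughly half a millimetre, against six millimetres of total metal, and the aluminium helps at higher frequencies. Incubator fields should therefore be far weaker inside the box than at the control position.

The fans are closer, and ventilation openings can leak. However, fields from small motors fall roughly with the cube of distance, and fields entering an aperture die away over distances comparable to its width. Appreciable exposure would require plates almost directly beneath an open vent or motors inside the shielding, neither of which is indicated. A pickup coil at the plate position, with the fans running, could confirm this easily.

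Stimulation by alternating fields reaching the shielded cells is thus an unlikely explanation, since the controls almost certainly receive the greater exposure. With temperature and CO2 matched, the result is reasonably read as about 20% more cells after 48 hours under magnetic shielding. Loss of the static field is the leading interpretation, with the qualification that the box also removes the incubator's alternating background.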